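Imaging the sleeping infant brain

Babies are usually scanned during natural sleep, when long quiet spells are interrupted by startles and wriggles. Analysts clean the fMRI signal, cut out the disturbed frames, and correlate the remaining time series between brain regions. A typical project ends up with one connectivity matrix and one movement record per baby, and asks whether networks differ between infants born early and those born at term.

Before comparing infants, test whether connectivity tracks data loss. Mean displacement over surviving frames omits the startles, so it can look harmless even when heavily cut scans give noisier or biased estimates. Within each site, correlate every connection across infants with mean displacement, number of frames removed and proportion retained. Shuffle each measure across infants to obtain chance correlations. The observed and chance densities should, by convention, share over 95% of their area for all three measures. If any falls short, revisit denoising or exclusions and repeat the checks before examining group differences.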